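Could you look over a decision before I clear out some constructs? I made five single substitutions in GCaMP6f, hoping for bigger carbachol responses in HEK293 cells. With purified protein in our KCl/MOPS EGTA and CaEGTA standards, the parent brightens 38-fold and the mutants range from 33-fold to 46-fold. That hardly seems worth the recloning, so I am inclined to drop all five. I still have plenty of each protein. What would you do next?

Keep all five until you have measured them with magnesium. Your standards lack it, but cytosol has roughly 0.5–1 mM free Mg²⁺. Millimolar magnesium can raise a GCaMP's calcium-free fluorescence severalfold without changing its saturated signal. One substitution can greatly alter that effect, so your near tie could conceal a large difference in either direction.

1. Read all six proteins at matched concentration in four conditions: calcium-free and calcium-saturated, each with and without 1 mM free Mg²⁺. Calculate free ions allowing for EGTA binding, and match cytosolic pH. This is the experiment that matters most.

2. Calculate R = Fsaturated/Fcalcium-free and rank by its value with magnesium. Also calculate M, the calcium-free signal with magnesium divided by that without. If only the baseline moves, R falls by the factor M, so a tripled baseline leaves a third of the fold change.

3. Repeat at 0.5 and 2 mM free Mg²⁺ to see whether the order holds.

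4. Titrate calcium with magnesium present to get Kd and the Hill coefficient n, since competition can weaken apparent affinity. Measure any kinetics you need in that buffer too.

5. Estimate activation at resting calcium c as θ = cⁿ/(Kdⁿ + cⁿ), then calculate maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Applying this to your old data would not recover the magnesium effect. Rely on ratios between variants, because cells may give half of R − 1 or less.

6. Compare saturated brightness separately, since a sensor with a wide range can still be dim.

7. Run the leaders beside the parent in your HEK293 cells, using both ionomycin and carbachol. Watch for plateaus or non-exponential decays, which can indicate saturation.

Do not skip the cells. The evidence for this effect comes from a few related sensors under narrow conditions, and an advantage in one cell type may shrink in another.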